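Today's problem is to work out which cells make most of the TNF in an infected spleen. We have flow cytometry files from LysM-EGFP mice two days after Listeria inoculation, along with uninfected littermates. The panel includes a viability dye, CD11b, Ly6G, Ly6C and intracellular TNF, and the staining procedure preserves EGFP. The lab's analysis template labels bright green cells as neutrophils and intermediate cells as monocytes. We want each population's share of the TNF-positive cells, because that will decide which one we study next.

Those shares depend on naming the cells correctly, and the template is likely to get the names wrong. Resting neutrophils are severalfold brighter than monocytes. Once Listeria infection is established in the spleen, expect the two histograms to lie almost on top of each other. A monocyte that lands in the bright gate then has its TNF credited to neutrophils.

First, and above all, rebuild the populations without EGFP. Take live CD11b-positive singlets. Call the Ly6G-positive, Ly6C-intermediate cells neutrophils and the Ly6G-negative, Ly6C-high cells inflammatory monocytes.

Second, confirm that infected and control samples were processed alike and acquired at identical settings. The infected samples must match the tissue, dose and day you want to draw conclusions about.

Third, divide the neutrophil median EGFP by the monocyte median in every mouse. Expect infection to pull that ratio toward one.

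Fourth, give both histograms the same bins, scale each to sum to one, and add up the smaller value in each bin. That is their overlap. For equally common populations, half of it is the lowest error that any brightness rule can achieve. If the overlap were 0.8, you would mislabel at least 40 percent of cells, wherever you moved the gate.

Fifth, check that the controls separate by EGFP and that the antibodies still resolve both populations after infection. If so, merged green peaks probably reflect biology. Compare each population with its own baseline, since brighter monocytes would inflate the template's neutrophil count, while dimmer neutrophils would shrink it. Evidence on the timing and extent of convergence is thin, so take those from your own files.

Finally, divide the TNF-positive count in each antibody-defined population by the total TNF-positive count, mouse by mouse. Use those shares to choose your next project. Where overlap is substantial, any result based on EGFP alone describes myelomonocytic cells collectively.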